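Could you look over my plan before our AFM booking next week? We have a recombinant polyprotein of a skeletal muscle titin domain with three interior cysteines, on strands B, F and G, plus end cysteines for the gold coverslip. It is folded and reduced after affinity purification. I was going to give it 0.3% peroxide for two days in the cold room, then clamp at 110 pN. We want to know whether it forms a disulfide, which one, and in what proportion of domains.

A quick run could wrongly suggest that this domain barely forms disulfides. Peroxide by itself can leave interior cysteines mostly reduced for days, probably because the fold shields them. A poor yield would say little about whether they can pair. I would build the week around copper-catalysed oxidation.

On the first day, remove all reductants and chelators, especially EDTA, and put aside an untreated control. Bring the remainder to 1 mM CuCl₂ and 0.3% hydrogen peroxide. Incubate half in the cold room and half at room temperature overnight, since some domains may need warming.

On the second day, chill both on ice and give them 20 mM TCEP for 30–60 minutes. Your end cysteines will regain their ability to bind gold, while well-buried disulfides persist. Purify by size exclusion in 10 mM HEPES, pH 7.2, with 150 mM NaCl and 1 mM EDTA. Check aggregation and intact mass, because this chemistry can harm side chains.

Before recording, predict steps for all three pairings. Subtract about 0.4 nm of contour length per enclosed residue and convert to extension at your force. Within 100–170 pN, expect roughly 26 nm for reduced domains, 10 nm for B–F and 6 nm for B–G. Calculate F–G from your residue numbers.

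At the instrument, add a long hold near 170 pN. A brief pull at 110 pN may favour weaker oxidized domains and exaggerate their share. Assign pairings by step size, then divide shortened unfolding events by total unfolding events for each sample. Leave out delayed steps near 4 or 17 nm, which reflect your third cysteine rearranging the bond in an already unfolded domain.

Treat the conditions as a starting point, as they come from a handful of titin constructs, and choose between temperatures using your own counts. Report the pairing as formed in vitro, since muscle may favour another.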